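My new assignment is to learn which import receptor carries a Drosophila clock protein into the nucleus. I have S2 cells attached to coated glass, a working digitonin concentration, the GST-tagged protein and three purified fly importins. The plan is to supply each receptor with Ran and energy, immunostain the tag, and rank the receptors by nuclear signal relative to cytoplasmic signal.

A plain transport buffer could hide a working receptor, because cargo left clinging to the extracted cytoplasm depresses the ratio. I will add 0.01% Triton X-100, which can clear this a little better than 1% BSA while preserving import. Swapping in 0.1% BSA for fear of leaks might leave the background untouched. The support comes from one human line, so I must compare blockers in S2 cells and test their envelopes. Without staining detergent, an antibody to an intranuclear protein should be excluded after the full reaction, yet enter after 0.25% Triton.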